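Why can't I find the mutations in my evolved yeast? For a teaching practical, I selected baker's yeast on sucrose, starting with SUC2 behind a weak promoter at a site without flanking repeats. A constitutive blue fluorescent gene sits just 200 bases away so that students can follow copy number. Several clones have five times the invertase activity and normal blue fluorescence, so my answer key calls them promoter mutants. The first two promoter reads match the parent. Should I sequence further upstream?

Check how many copies of SUC2 they have first. Normal blue fluorescence suggests one copy of the blue gene, but a duplication can end within those 200 bases and still deliver all the benefit on sucrose. A site without repeats duplicates less often, though possibly still more often than it acquires a sufficiently good promoter substitution. After the first duplication, the copies can recombine to make more.

Extract DNA from cells kept on sucrose, because arrays can shrink without selection. Run qPCR inside SUC2 and at a single-copy locus on another chromosome, including several parental samples to establish normal scatter. For each sample, let d be SUC2 Ct minus reference Ct. Provided both assays are close to 100% efficient, relative dosage is 2^(parent d − clone d).

A dosage near five would account for your activity, and junction sequencing would confirm the boundaries. A raised but clearly smaller dosage suggests an additional mutation. If dosage is parental, go on to upstream and trans-acting changes. I cannot predict the mix in your yeast, so test and sequence each clone before rewriting the key.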